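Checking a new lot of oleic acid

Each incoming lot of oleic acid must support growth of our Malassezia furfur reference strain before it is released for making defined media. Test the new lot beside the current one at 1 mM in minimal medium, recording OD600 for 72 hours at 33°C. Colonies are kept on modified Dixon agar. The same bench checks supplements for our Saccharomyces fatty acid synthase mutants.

1. Dissolve each lot at 10 mM in warm 10% Tergitol NP-40 (not Nonidet P-40). Brij-58 suits the Saccharomyces mutants, but starved M. furfur will not grow with it, so good lots would fail.
2. Suspend colonies in water, then shake for three days at 33°C in minimal medium without lipid or detergent. Otherwise, leftover Dixon lipids could feed them.
3. Dilute stocks and cells tenfold into minimal medium, because 1% Tergitol permits efficient growth on oleic acid.
4. Include Tergitol alone. It supports no growth, so investigate any turbidity before releasing the lot.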